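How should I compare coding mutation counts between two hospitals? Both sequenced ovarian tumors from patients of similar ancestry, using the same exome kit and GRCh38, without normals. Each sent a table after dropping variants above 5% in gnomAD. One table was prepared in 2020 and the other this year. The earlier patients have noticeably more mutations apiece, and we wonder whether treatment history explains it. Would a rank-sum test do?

Refilter before testing, because different gnomAD releases could create that gap. Older annotations miss some extremely common alleles, which then get counted as mutations. Going from v2.1.1 to v4 may remove something like a quarter more variants, though you should check the size by running both on your own calls.

Obtain both unfiltered call sets, normalize them, and apply identical current exome, genome and local databases. Drop whatever exceeds 5% in any ancestry-matched source, and never read an empty field as evidence of rarity. Then compare counts, remembering that they still include some inherited variants.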